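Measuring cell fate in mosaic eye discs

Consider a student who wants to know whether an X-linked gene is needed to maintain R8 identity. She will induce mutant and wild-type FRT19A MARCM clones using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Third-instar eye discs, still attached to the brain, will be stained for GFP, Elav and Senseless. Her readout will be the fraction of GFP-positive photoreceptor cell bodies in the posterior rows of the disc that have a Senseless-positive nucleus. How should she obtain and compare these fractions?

Match each nucleus to the GFP-positive membrane that surrounds it, working through individual optical sections. Count the green cell bodies with Elav-positive nuclei in the chosen rows, and note how many of them also contain Senseless. Dividing the second number by the first gives the fraction for that disc. Use the same rows, measured from the morphogenetic furrow, in both genotypes.

These preparations do contain a green structure that is not a clone. Bolwig's nerve, which serves larval vision, stains for GFP even though Tub-Gal80 is present. It causes errors when investigators score projections, since it travels down the optic stalk and beyond the lamina, where it resembles an R8 axon. The student's fraction is built entirely from cell bodies within the disc. Those of the nerve lie far away near the mouth hooks, so they enter neither the numerator nor the denominator.

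She can therefore take GFP as her clone marker in the ordinary way. She should calculate the fractions and compare mutant with wild type, treating each larva as an independent sample.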